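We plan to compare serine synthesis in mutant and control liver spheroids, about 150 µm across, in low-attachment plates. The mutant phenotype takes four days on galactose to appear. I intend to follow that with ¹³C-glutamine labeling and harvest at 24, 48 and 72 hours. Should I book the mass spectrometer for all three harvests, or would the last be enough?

Hold the booking, because your schedule assumes that a nutrient the culture already uses will label the pathway given time. If it is only a minor source of the precursor, waiting gains little and the lines look deceptively alike. In ordinary galactose cultures, glutamine labels 3-phosphoglycerate weakly even at 72 hours. Your spheroids may do the same, although liver cells can be gluconeogenic.

The tracer can differ from the growth sugar, since a defect that took days to form can withstand a short pulse. Book a pilot for day four. Spike [U-¹³C₆]glucose into the existing medium at a few doses, and quench triplicates at 10 and 30 minutes. Penetration may be slower in spheroids, so check that 3-phosphoglycerate labels well and similarly in both lines. If it does, take the lowest adequate dose and schedule a single harvest day.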